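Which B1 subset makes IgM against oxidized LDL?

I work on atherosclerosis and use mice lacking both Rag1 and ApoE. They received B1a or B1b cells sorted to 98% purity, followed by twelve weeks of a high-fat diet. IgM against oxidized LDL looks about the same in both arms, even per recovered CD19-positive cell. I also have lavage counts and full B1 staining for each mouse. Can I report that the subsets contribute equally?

Not yet, because that purity describes injection day. As a matter of arithmetic, a 2% contaminant with a tenfold growth advantage becomes about a sixth of the population. B1a cells may also lose CD5. Your B1a arm could now contain plenty of B1b cells, and a CD19 denominator lumps them together.

Reopen the files and gate CD19-positive, IgM-high, IgD-low, CD43-positive, CD23-negative cells. Separate them by CD5 last, guided by a staining control and intact wild-type cells. Then work out both B1a and B1b numbers for every mouse as live lavage yield times that subset's share of live cells.

If the arms stayed as sorted, your comparison is fine. Otherwise, make two scatterplots of oxidized-LDL IgM, one against each count, colored by arm. Use Spearman correlations and see whether the trends survive within arms. A subset that tracks IgM in both arms, and does so better than total B1 number, is your likelier source.

Don't presume B1b will win. Reports of this drift are few and conflicting, so check it in your own model.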